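It is easy to think that when two dilute plasma digests agree, neither is inhibited. But with the protease Alcalase dosed in proportion to protein, both can be held back by small solutes from the plasma, possibly salts. Dialyse those away and cleavage rises in each.

You might likewise trust a negative PCR on purified DNA from a sheep's nose. Yet something survives purification, possibly abundant background DNA, and blocks detection of a respiratory bacterium. A tenfold dilution can turn that negative positive. In each case, a reassuring sample still holds something that dampens the response.

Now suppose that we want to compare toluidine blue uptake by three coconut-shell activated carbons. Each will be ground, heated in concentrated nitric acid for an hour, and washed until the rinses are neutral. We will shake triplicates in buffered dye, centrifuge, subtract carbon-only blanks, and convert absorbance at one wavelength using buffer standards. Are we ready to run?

Neutral rinses and agreeing triplicates are reassuring too, but neither tells us what else enters the cuvette. If the carbon supplies a counterpart to those plasma solutes or swab inhibitors, dye could go undetected just as the bacterium does. We would call it adsorbed, and might crown the leakiest carbon the best.

We have no enzyme to inhibit, so the chemistry must differ, and we can't assume that dilution or dialysis would help. Our specific warning comes from poplar biochar. After nitric acid oxidation and repeated washing, it can release material that apparently binds dye and red-shifts the band about 35 nm. Subtracting that material's own color leaves the shift in place.

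For activated carbon this is only a suspicion, so test it before quoting percentages. Prepare dye-free leachates at the assay's dose, pH and contact time, and add known dye. Scan these and the test supernatants. Without interference, corrected band shapes should match the standards and the additions should read true. If so, proceed. Wherever the band shifts, drop that carbon from the ranking until a separately validated method can measure it.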